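A slow process and an absent one give the same reading if observation stops too soon. Cultured brain slices from normal mice, for example, lose neurons many weeks after their scrapie prion levels plateau. Examined on a timetable adapted from faster slices that overproduce prion protein, they appear undamaged, although degeneration is still to come. A negative result covers only the period watched.

**Worked case**

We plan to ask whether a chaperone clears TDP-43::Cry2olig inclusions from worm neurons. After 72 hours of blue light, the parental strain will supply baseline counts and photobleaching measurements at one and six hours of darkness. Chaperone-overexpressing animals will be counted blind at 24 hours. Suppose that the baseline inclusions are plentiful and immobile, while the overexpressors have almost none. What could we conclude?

The baseline is followed for a quarter as long as the treatment, so any gradual change in it would go unseen. Like the apparently undamaged slices, the parental worms may simply have been examined before their response. The biology differs, but the gap in the evidence is the same. The chaperone could receive credit for clearance that happens anyway, and so nothing can yet be concluded about it.

TDP-43::Cry2olig inclusions can show no fluorescence recovery after six hours in darkness and still dissolve unaided at roughly twelve, with mainly nuclear signal eventually returning. That timing is approximate, and other laboratories' findings are mixed, so measure the lifetime in both strains. Image separate cohorts at 0, 1, 6, 12, 16 and 24 hours, counting along 20 micrometers of neurite. Then test the chaperone at a matched time when parental animals still retain nearly all their inclusions.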